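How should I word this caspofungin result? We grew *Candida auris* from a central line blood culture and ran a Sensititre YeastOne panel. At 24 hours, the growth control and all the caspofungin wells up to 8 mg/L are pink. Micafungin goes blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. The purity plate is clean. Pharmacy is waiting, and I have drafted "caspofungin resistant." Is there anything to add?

Most people would look for the first blue well, find none, and enter >8 mg/L. Hold that report. The dye tracks metabolism, and wild-type *C. auris* can turn it pink even while caspofungin inhibits growth. *FKS1* mutants give pink rows too, so color cannot tell you which you have.

Put the plate over a magnifying mirror and compare each caspofungin well bottom with the drug-free control. **Your MIC is the lowest concentration showing about 50% less growth, however pink it looks.** Note that you used a growth endpoint. Enter >8 mg/L only if no well shows that reduction.

Leave micafungin and anidulafungin as color readings, since judging those by growth can hide resistance. If either exceeds 0.25 mg/L, request *FKS1* sequencing or confirmatory testing. Yours are both lower, which favors a wild type.

This reading is subjective and off-label, and the evidence for it and the screening threshold comes from one laboratory. Before adopting it, have two blinded readers check it on sequenced mutants and wild types alongside reference broth microdilution.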